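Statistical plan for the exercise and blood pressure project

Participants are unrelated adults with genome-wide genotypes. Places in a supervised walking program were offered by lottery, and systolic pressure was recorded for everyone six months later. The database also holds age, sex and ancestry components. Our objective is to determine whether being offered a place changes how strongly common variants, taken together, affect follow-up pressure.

An exposure that is itself a heritable trait can carry a genotype-by-outcome term. Multiplying it by an interaction score can then predict the outcome by construction, a bias that survives robust standard errors. Such data call for the exposure's polygenic score in the product, the measured exposure as a main effect, and an analysis in each direction.

Our exposure is a lottery offer, which cannot depend on genotype or pressure. A polygenic score for it would be noise, so the conventional analysis applies.

1. We will divide participants 80:20 into discovery and target sets, coding the offer as E regardless of attendance.
2. In discovery, we will fit pressure ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates for each variant dosage Gⱼ.
3. In the target set, we will calculate and standardize S_add = ΣaⱼGⱼ and S_int = ΣbⱼGⱼ.
4. We will fit pressure ~ S_add + E + S_int + S_int×E + covariates and test whether the product's coefficient is zero.

Robust standard errors will allow for unequal residual variance between the groups.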